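A plankton ecologist would reasonably take every correctly sized product of genus-specific primers to belong to that genus. In Arctic water, however, primers for the diatom *Pseudo-nitzschia* also amplify a cold-water diatom of another genus. Its product has a plausible length, and inflates the species count unless identified by sequence.

Mouse geneticists face something similar with Ucp1-CreERT2, a line for deleting genes in brown fat. It passes tests on the obvious organs, yet also acts in a few cells of the brain's choroid plexus. Both tools earned the word "specific" from surveys that omitted the exception, and both give results that look right.

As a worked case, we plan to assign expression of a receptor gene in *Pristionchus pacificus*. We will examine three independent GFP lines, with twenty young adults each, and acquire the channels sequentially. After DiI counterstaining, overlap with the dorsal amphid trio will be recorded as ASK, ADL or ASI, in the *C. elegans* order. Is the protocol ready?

Every assignment depends on one stain selecting the same cells in a second species. Like a product of plausible length, a row of three can conceal an unexpected member. Here the newcomer is the putative ADF, and because ASI stays unfilled, there isn't even an extra cell to give warning. Expression in the posterior cell would be published as ASI when it belongs to ADL, and all three lines could agree on the error.

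The naming step must change, since the trio is most likely ADF, ASK, ADL. Extend the stacks to include the axons, and identify ADL as the cell that bypasses the amphid commissure and branches dorsally and ventrally in the nerve ring. Count forward from it, check the anterior cell for two cilia on a bulbous base, and only then score GFP overlap.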